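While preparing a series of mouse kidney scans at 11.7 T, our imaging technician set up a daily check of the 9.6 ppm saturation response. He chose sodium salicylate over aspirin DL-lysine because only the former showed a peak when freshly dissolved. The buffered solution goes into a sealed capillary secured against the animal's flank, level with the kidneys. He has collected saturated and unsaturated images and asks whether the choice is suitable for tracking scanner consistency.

Keep the sodium salicylate. A reference should give a steady signal from a known concentration, and this compound carries the exchangeable phenolic proton from the moment it dissolves.

Choosing from solution spectra can mislead when the agent is going into the bloodstream. There, blood and liver esterases deacetylate aspirin within minutes, and the initially silent compound can produce more kidney contrast than an equal molar dose of salicylate, possibly because it is delivered better. Here the solution is sealed in a capillary. It meets no enzymes and has no tissue to reach, so its behavior in a tube is exactly what matters. Aspirin would start nearly silent and drift upward as it slowly hydrolyzed, which could be mistaken for a change in the scanner.

He can proceed with the usual routine. He should keep concentration, pH, temperature and saturation settings constant, and check B0 over the capillary. For each session, he should divide the signal saturated at +9.6 ppm by the unsaturated signal, subtract that ratio from one, and chart the result.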